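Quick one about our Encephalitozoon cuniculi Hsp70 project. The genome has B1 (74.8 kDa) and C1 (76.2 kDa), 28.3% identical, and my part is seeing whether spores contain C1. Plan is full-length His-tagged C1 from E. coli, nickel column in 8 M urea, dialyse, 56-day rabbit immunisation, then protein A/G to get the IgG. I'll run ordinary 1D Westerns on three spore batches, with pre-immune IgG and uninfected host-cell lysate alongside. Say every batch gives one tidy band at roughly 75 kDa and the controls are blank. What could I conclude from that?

Let's follow C1 first into the rabbit. It unfolds in urea, perhaps partly refolds or aggregates during dialysis, and is then on display for eight weeks. The rabbit makes antibodies to many stretches of its sequence, which suits us, because the spore's C1 will also arrive at the membrane unfolded.

Now we follow the spore. It leaves its host cell and sits through washes, spins and storage, dormant behind a thick wall. It is unlikely to mount a heat-shock response and make new C1 while waiting, so what we extract should be what it packed during development. Immature stages could travel with it and contribute protein, but they are fragile, and a clean, microscopically checked spore preparation should contain few.

Once we break the wall, any B1 runs alongside C1. We won't reliably resolve 1.4 kDa, so a tidy band doesn't exclude B1, and neither blank control tests for it. But would the antibodies hold on to B1? A linear epitope usually needs several closely matching residues, and at 28.3% identity most of C1's epitopes will be missing. The conserved Hsp70 ATPase motifs could supply a few, though they also resemble the rabbit's own proteins and tend to be weak immunogens. The blank host lane, which contains plenty of mammalian Hsp70, argues against a response to those family-wide motifs. For our presence call to be wrong, C1 would have to be undetectable while this minor cross-reaction produced the whole band. That is possible, but unlikely.

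So we can reasonably conclude that the spores contain C1, at about its predicted size, in all three batches. We wouldn't infer its location, function or absolute abundance. If we later want to claim that the antibody is strictly C1-specific, we can blot recombinant B1 beside C1, but the likeliest reading of this band is C1.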